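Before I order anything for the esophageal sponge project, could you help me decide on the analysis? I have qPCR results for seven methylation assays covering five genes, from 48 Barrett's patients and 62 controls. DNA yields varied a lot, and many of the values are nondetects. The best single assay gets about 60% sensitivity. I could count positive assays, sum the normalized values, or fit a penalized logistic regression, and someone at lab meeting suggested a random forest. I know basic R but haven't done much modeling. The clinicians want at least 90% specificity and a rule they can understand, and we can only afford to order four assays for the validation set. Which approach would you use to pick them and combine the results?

I would count positive assays, starting with the rule that any one of four is positive. Sums can be dominated by one assay, and a random forest is opaque and needs more data. Penalized regression is a useful comparison, but switch only if it clearly wins.

First exclude samples with too little reference DNA, so that poor yields don't pass as negatives. Normalize the rest and score nondetects as zero.

Start with your best assay, then add whichever catches the most missed cases. Check second assays on the same gene too, since in low-yield samples they may catch molecules the first missed. Set cutoffs so the whole panel flags at most 10% of controls (six of 62), ideally three or four for some margin. If background is troublesome, require two positives, counting each gene once.

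Repeat selection and cutoff setting inside fivefold cross-validation to estimate performance, then lock the rule before validation.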